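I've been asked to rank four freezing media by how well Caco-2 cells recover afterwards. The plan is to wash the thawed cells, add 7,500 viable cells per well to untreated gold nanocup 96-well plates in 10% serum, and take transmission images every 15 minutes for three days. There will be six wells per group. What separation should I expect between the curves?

What am I really measuring? My stand-in for recovery is a signal that arises only right beside a surface. With readouts like that, contact sets the size of the response, and a sample that makes little contact looks like very little sample.

Here a small number of cells must hold on to plain gold. Even the best-preserved batch could read low and unevenly, squeezing all four curves towards the background. I might call the media equivalent, or rank them on noise.

I shouldn't count on serum to do the sticking. For Caco-2, polyethyleneimine (PEI) can outperform bare gold, poly-L-lysine and collagen IV in both attachment and signal, although experience differs between labs. I'll check it first on healthy cells, beside uncoated wells. That means 50 µL of 100 µg/mL PEI for two hours at 37°C, blanks included, two sterile water washes to remove toxic free polymer, and then a baseline in warm medium. I'll also raise the seeding to 20,000 per well, where the signal should be stable, and keep some uncoated wells in case PEI hides differences in attachment.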